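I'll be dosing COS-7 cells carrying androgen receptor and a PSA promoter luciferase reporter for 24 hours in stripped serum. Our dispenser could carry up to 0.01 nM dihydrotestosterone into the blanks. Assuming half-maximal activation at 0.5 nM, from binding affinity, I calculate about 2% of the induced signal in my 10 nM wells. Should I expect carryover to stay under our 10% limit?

You're scaling a response down using a binding curve, and that can overpredict output when the readout has its own threshold. PSA in COS-7 cells can behave that way, responding strongly at 10 nM but hardly at all at 1 nM, where a tandem-element reporter does well. Labs differ on this, so anyone who needs a measurable low-dose signal should check their own curve.

You only need the signal to stay below a ceiling. If your promoter follows binding, you get about 2%. If it is steeper and needs more hormone, you get less. Both pass, so expect carryover to be acceptable and dispense as planned.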